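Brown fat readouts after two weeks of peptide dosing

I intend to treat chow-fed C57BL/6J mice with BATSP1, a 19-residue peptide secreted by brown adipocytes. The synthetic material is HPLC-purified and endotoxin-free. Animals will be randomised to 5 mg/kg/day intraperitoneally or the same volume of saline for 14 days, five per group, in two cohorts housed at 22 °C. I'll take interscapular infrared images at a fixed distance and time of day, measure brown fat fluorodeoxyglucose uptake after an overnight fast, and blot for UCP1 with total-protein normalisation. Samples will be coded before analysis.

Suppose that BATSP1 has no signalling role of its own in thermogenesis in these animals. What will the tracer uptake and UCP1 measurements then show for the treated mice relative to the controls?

I'm asking whether anything besides peptide signalling could separate these groups. Daily dosing against saline is a design built around drugs whose bulk and formulation are negligible, so I need to check that this peptide qualifies. A 25 g mouse receives about 125 µg a day. Broken down to amino acids, that is trivial beside roughly half a gram or more of dietary protein, far too little for a nutritional or thermic effect.

HPLC-purified peptides often carry trifluoroacetate, and an irritating or contaminated preparation could alter feeding or sympathetic tone. Here I estimate a few tens of micrograms of counterion per dose at most, which is easily buffered and unlikely to remodel brown fat. Endotoxin, the most plausible cause of fever or sickness, has been excluded. Handling and injection stress can activate brown fat, but the saline animals get the same treatment.

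Then I consider the readouts. Fluorodeoxyglucose imaging was developed largely on brain and tumours, and relies on glucose uptake tracking the activity of interest. Brown fat burns mostly fatty acids, and its glucose uptake also responds to insulin and ambient temperature, so the tracer is an imperfect measure of heat production. Housing at 22 °C keeps the tissue partly recruited, while an overnight fast tends to suppress it. These conditions could move the baseline considerably, but they apply to both groups. To create a difference, the peptide would have to change feeding or glucose handling appreciably by some other route, and nothing here suggests that it does.

If BATSP1 has no thermogenic signalling role, I expect tracer uptake and UCP1 per unit total protein to be essentially the same in treated and control mice, with ratios near one in both cohorts. UCP1 should be readily detectable in both groups, uptake will probably be the noisier measurement, and the infrared images should likewise show no consistent difference.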